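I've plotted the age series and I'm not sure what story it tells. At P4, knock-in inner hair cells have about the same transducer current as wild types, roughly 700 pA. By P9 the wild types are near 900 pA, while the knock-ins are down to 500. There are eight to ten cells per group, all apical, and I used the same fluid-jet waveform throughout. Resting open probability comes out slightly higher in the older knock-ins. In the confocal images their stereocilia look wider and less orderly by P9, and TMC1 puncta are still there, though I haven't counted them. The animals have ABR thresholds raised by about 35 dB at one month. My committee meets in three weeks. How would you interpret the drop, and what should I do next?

The drop may partly reflect understimulation, since thickened bundles can move poorly in the jet, shrinking currents and distorting open probability. Transduction could also truly decline through lost tip links or poorer coupling. TMC1 puncta needn't mean working channels. The ABR shift fits, but could also involve outer hair cells.

Before committee, I'd work in this order:

- Check that P9 responses saturate in both directions, but don't force it, as stronger jets can split rows. Even plateaus can mislead, so in both genotypes, give two identical, safe sinusoidal bursts with a step toward the tallest row between them. A second-to-first response ratio above one, absent without the step, suggests missed current. Treat unsaturated responses as lower bounds.
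- Test the genotype by age interaction, accounting for mouse, and compare knock-in ages directly to distinguish decline from stalled growth.
- Measure stereocilia width, number and TMC1 puncta blind. Fewer puncta suggest channel loss, while normal counts favor understimulation or faulty links or coupling.

Present current alongside morphology, and propose scanning EM for tip links and DPOAEs for outer hair cells.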